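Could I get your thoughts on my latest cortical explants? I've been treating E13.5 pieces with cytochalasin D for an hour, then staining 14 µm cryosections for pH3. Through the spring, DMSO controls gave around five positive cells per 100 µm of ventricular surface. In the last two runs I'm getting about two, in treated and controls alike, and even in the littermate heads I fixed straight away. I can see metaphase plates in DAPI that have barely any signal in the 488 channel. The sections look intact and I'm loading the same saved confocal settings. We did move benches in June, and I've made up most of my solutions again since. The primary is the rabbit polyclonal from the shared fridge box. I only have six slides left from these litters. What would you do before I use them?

I'd save all six slides and troubleshoot the stain on spare embryonic sections, ideally from a spring block. Metaphase plates should be intensely pH3 positive, so you're missing mitoses that are there, and the freshly fixed heads rule out culture or drug as the cause.

My first suspect is a remade solution, particularly retrieval buffer if you use it. Check its pH, along with the PBS pH and Triton concentration. Next is the shared primary, which may have deteriorated or been replaced with another lot. Third is the new fixative, since poor fixation can lose the epitope and excessive fixation can mask it.

In one run, compare your primary with a trusted aliquot, each in your solutions and a colleague's. Add one section with a different secondary, and image a known bright 488 slide to check the laser. Replace whichever component fails. If spring tissue stains well and recent tissue doesn't, suspect fixation and make fresh 4% PFA.

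Then try the working protocol on one precious slide. If it stays dim, try 10 mM citrate, pH 6, for ten minutes at 95°C. Failing that, count mitotic figures in DAPI across all groups, which your existing images may already allow. Don't pool the two weak runs with the spring pH3 counts.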